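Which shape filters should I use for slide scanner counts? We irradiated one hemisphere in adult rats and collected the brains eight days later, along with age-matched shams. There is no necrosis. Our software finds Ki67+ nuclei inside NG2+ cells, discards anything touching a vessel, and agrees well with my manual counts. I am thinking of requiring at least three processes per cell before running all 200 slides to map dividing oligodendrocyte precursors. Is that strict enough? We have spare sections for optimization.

Best answer: Filtering by shape and vessel contact is the usual approach, but it lets dividing microglia through. They can label for NG2, usually stay branched, and become several times more common about a week after irradiation, even in intact tissue. Your manual counts would include them too.

Stain your spares for Iba1 together with NG2 and Ki67. CD68 misses too many microglia to substitute. Have the software assign all Iba1+ cells to microglia/macrophages first, then accept nonvascular NG2+/Iba1− cells as presumptive precursors. Check its calls in confocal stacks at about 0.5 µm steps, requiring label around the nucleus, since a scanner can merge neighboring cells. In separate sections, confirm that nearly all NG2+/Iba1− cells express PDGFRα.

Report both dividing populations per cubic millimeter by region. To correct existing counts, measure c, the Iba1+ fraction of NG2+/Ki67+ cells, in each group and region, and multiply your fold change by (1 − c_irradiated)/(1 − c_sham). There is no dependable value of c to borrow.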